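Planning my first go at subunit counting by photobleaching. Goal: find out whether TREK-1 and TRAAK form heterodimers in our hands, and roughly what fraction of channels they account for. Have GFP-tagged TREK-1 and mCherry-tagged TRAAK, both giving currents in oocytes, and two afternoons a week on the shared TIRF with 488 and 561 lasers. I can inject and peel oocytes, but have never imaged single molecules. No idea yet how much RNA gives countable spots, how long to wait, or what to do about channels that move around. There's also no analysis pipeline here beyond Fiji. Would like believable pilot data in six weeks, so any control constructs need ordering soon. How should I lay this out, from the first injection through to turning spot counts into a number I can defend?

I'd use two-colour colocalisation to measure heterodimers and GFP bleaching steps to validate it, since mCherry steps count poorly.

1. Order both subunits in both colours with monomeric GFP, a tandem dimer carrying one of each fluorophore, and an unrelated membrane protein as a negative control.

2. In weeks 1 and 2, try 0.1, 0.5 and 2.5 ng RNA in 50 nl, imaging after 12 to 48 hours at 18°C. Peel immediately beforehand and settle oocytes animal pole down on clean coverslips. Aim for under 0.5 spots/µm².

3. Record mCherry, then GFP, at 10 to 20 frames/second until bleached. Register the channels with multicolour beads. If spots move, try a C-terminal PDZ-binding motif plus PSD-95, checking for clustering. Order those versions now too.

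4. In weeks 3 to 5, collect about 1,000 spots per condition across three frogs, matching red and green densities. Equal RNA needn't give equal expression, even if each construct works well alone, so adjust the ratio using counts from coinjected oocytes and keep the same RNA stocks throughout.

5. Find spots with Fiji's TrackMate and score traces blind. Colocalised spots should show one GFP step. Subtract chance overlap, estimated by flipping one channel.

6. In week 6, divide the dual-colour count by both detection probabilities, measured from the tandem (GFP is typically about 0.8). Subtract half-dark heterodimers from each single-colour count, then divide by 1 − (1 − p)², using that colour's probability, to get homodimers.

Report heterodimers over total channels per frog. Random assembly at equal expression predicts 50%.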